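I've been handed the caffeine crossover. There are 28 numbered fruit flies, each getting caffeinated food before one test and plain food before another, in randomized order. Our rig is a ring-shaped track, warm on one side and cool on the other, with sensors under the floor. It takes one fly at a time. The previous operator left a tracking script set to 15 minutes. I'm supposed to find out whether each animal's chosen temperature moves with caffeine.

What do I actually need from each visit? I need one settled temperature, and the path there is irrelevant. A fly by itself usually settles within about three minutes, so a single reading at that point should tell me what the script would.

The saving matters. With a minute for swapping, 28 × 16 minutes is about seven and a half hours. Preference creeps upward over the day, so a fly tested early once and late once would seem to respond to its food. Even with a fixed order, I'd be measuring different flies at very different phases. At 28 × 4 minutes, I'm done in 112 minutes.

So I'll book two to four o'clock on both days, mix the treatments, keep each fly's slot, and stagger feeding to equalize the delay. Then I'll subtract each plain-food reading from its caffeine partner.

The three-minute figure rests on little data, and a ring isn't a straight runway. I'll first read spare flies on both foods at 3, 10 and 20 minutes, and wait longer only if the drift could matter.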